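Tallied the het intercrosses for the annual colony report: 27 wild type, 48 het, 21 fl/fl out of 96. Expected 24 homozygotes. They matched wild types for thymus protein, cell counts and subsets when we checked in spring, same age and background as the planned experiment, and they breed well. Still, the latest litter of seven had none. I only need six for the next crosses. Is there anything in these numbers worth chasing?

No, there is nothing here worth chasing. Your counts fit 1:2:1 comfortably (chi-square 0.75, two degrees of freedom, p about 0.69), and a litter of seven will contain no homozygotes about 13% of the time. Your spring comparison and their good breeding already address whether the floxed allele causes trouble by itself.

To get your six, choose according to the adults you have available:

1. Pair fl/fl with fl/fl if you can spare both sexes. Every pup will be homozygous, so one or two litters should do it.
2. Pair fl/fl with a het if homozygotes are scarce. Sixteen pups give you about a 90% chance of at least six.
3. Keep the het intercrosses if you also want wild type littermates. Allow about 36 pups for the same 90% chance, since 24 would leave you short about four times in ten.

If all six must be the same sex, roughly double those numbers. Setting up the pairs together will give you animals that reach breeding age at about the same time.

For the report, you could write: "Heterozygous intercrosses produced 27 wild type, 48 heterozygous and 21 homozygous offspring, consistent with Mendelian inheritance. Homozygotes were fertile and matched wild types for thymic protein, cell counts and subsets."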